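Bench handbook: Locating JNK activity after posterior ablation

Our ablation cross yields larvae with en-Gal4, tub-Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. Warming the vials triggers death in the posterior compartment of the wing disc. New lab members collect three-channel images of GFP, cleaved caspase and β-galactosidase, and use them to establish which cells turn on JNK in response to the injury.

Each image captures cells partway through a sequence: caspases become active, the reporter builds up hours later, and advanced apoptosis depletes it. The schedule therefore decides which cells look positive.

1. Raise larvae at 18 °C and shift them to 30 °C for only 6 h. Overnight induction kills more cells but can leave only survivors labeled.
2. Return them to 18 °C for 6 h before dissecting. This lets the reporter appear in both dying and surviving cells.
3. Include identically shifted larvae without hid, because they define baseline expression.
4. On your first run, also fix after 0, 12 and 24 h of recovery. The suggested timing rests on limited qualitative imaging with ptc-Gal4 and needs checking for this driver.
5. Extend recovery if caspase is active but the reporter is unchanged, since you may be too early. Shorten the pulse if death is widespread and only survivors label, since dying cells may have lost their signal.
6. Score GFP separately from caspase. Survivors inside the domain may be responding to their own Hid, so their labeling does not prove signaling from dying cells.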